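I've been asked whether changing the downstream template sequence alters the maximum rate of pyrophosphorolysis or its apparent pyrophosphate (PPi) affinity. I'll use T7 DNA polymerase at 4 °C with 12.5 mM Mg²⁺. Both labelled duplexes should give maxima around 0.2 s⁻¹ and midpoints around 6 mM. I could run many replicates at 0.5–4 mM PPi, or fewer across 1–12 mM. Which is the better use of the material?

The narrow design respects a limit on what stays in solution. But that is a statement about long times, and I need only seconds. A mixture that will eventually deposit solid can still support a measurement made before it does.

Keeping below the roughly 5 mM Mg-PPi limit would put all my data under the midpoint. There, a lower maximum and weaker binding look much alike, so I could credit the sequence with the wrong effect. Precipitation takes about 30 seconds, against reaction half-lives of five or six at 8–12 mM.

I'll take the wide range. PPi goes in with each enzyme–DNA complex, with no magnesium, and Mg²⁺ starts the reaction, together with 20 µM of the matching cold dNTP. I'll time the clouding of a blank, finish the upper time courses by 20 seconds, and check that both duplexes give single exponentials.

I won't rescale for metal occupancy. This enzyme's rates can stay hyperbolic to 12 mM, probably because release is so much slower than chemistry. If either duplex slows from the outset at high PPi, I'll repeat it with more Mg²⁺.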